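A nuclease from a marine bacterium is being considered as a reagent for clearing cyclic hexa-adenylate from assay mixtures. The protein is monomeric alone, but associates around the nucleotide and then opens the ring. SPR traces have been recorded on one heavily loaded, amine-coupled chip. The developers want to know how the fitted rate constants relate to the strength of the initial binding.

Let B be occupied sites, Bmax total sites and C ligand concentration. Suppose a fraction f of bound ligand lies within active oligomers. Sites empty through dissociation or cleavage, so with rapid product release,

dB/dt ≈ kon × C × (Bmax − B) − (koff + f × kcat) × B.

This has the ordinary 1:1 form, so a good fit cannot exclude cleavage. It returns

KD,app ≈ (koff + f × kcat)/kon = KD × (1 + f × kcat/koff).

When koff is small, even slow catalysis can inflate KD by tens of times. Separating protomers drives f towards zero, which gives the procedure.

Prepare about six surfaces from twofold protein dilutions. Plot fitted KD against immobilised RU and take the low-density plateau, or an upper bound if signal disappears first. On every surface, also run an analogue shown by HPLC to resist cleavage. Its kcat is zero, so its KD should stay constant and match the plateau, unless the modification alters binding.

This rough model has limited experimental support, so measure the shift for each enzyme.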